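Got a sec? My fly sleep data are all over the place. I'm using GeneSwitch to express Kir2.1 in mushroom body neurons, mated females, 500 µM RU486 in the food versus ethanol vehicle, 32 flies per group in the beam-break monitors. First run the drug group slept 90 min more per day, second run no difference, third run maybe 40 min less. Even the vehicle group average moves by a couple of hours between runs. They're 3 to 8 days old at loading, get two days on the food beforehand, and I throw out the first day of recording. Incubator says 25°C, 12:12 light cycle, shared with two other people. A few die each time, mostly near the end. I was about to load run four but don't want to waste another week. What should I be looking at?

Hold off on run four. With vehicle sleep moving by two hours, you can't yet tell whether Kir2.1 does anything. My first suspect is the mated females and their food, followed by the incubator.

1. Mated females lay eggs in the tubes, and the larvae churn the food and can trip the beam. Mating also reduces daytime sleep, so variable mating history adds noise. Check old tubes for larvae, and use virgins or males. If you need mated females, standardise mating and use 5% sucrose with 2% agar.
2. The shared incubator may have door openings, stray light or temperature swings. Look in your existing traces for simultaneous activity spikes across channels, especially at night. Add a light, temperature and humidity logger, and agree on no-entry days.
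3. Late deaths suggest drying or fouled food, and dying flies score as sleeping. Use fresh, well-sealed tubes and a water tray, and exclude flies that don't stay active through a day beyond your analysis window.
4. Your age range is wide and induction may be incomplete. Use a two-day age window from density-matched bottles, and keep RU486 in the monitor tubes too. Add it to cooled food, match the ethanol, and confirm induction with a GFP reporter.

Before loading anything, reanalyse all three runs over the same early days, say days two to four, without the flies that died, and split day from night sleep. If the runs converge, blame late deterioration. Mostly daytime differences would fit mating status, while synchronised disturbances point to the incubator.

For run four, interleave groups across monitors and shelves, and add driver-only flies with and without RU486, since the drug can have effects of its own. Your 32 per group is reasonable, but compare within runs and treat each run as a replicate. If the baseline steadies and induction works but the difference still flips, any effect is probably small, and I'd cross-check with a split-GAL4, as different mushroom body neurons push sleep in opposite directions.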